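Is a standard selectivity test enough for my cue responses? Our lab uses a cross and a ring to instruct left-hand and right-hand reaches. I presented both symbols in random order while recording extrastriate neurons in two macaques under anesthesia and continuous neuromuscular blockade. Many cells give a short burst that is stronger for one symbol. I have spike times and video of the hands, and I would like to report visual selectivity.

Yes, the standard test is enough. Bursts after these symbols would need more scrutiny in an awake monkey waiting to reach. Such an animal can make tiny movements of the instructed hand that pass a stillness threshold, and the associated commands or feedback can resemble a sensory response. You would then check, animal by animal, whether motion in accepted trials predicted the instruction.

Your animals were anesthetized and their muscles were blocked. They were not preparing reaches and could not twitch in response to a symbol, so there is no reason to train a classifier on the hand video.

Choose a response window without reference to which symbol wins, count spikes on each presentation, and compare cross with ring for each cell using a permutation test. Control the false discovery rate across cells, and give effect sizes and time courses for both animals. You can report reliable differences as visual selectivity for these two images under anesthesia. Calling it shape selectivity would additionally require controlling features such as luminance and size.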